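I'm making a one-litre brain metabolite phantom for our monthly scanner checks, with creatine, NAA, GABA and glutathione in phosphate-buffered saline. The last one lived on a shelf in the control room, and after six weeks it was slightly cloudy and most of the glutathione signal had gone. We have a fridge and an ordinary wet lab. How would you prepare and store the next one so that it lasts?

The cloudiness was probably microbial growth, and the glutathione oxidised or was consumed, so tackle both.

Boil the PBS and cool it, under nitrogen if available. Add 1 mM EDTA to bind metals that catalyse oxidation (it adds small peaks), then the metabolites, with fresh reduced glutathione last. Adjust to pH 7.2, then add 0.05% sodium azide, which is highly toxic and must stay away from acid and drains. Filter at 0.2 µm into a sterile, airtight bottle, filled to the brim.

Store it dark at 4 °C, letting it reach room temperature overnight before scanning, and take a baseline on day one.

Creatine, NAA and GABA should last months. Glutathione will still fade, so if you need it quantitatively, make a small, fresh glutathione phantom for each check.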